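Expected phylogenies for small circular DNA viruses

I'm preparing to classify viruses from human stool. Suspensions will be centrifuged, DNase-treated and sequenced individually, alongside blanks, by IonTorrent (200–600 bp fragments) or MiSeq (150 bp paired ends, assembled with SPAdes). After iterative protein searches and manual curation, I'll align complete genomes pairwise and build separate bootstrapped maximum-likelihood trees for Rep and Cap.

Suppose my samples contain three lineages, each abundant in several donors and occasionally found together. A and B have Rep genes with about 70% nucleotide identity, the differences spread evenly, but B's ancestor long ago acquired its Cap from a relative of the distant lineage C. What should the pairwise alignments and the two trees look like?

The two genes in B have different histories: Rep shares its recent ancestry with A, and Cap with C. Recovering that pattern requires that the genomes be assembled correctly and that the two trees be comparable.

Mixed samples differ from single-lineage samples in allowing chimeric assembly, and this error need not cancel between platforms, since shorter reads bridge less shared sequence. However, joining A to B requires a nearly identical stretch. At 70% identity with evenly spread differences, a mismatch occurs every three or four bases. As a rough estimate, a given 21-mer matches with probability 0.0006, and a 55-mer with a probability of a few in a billion. An occasional conserved motif, such as the origin stem-loop, is easily spanned by either read type. The Caps of B and C have also had a long time to diverge, and donors carrying only one lineage provide independent assemblies. Chimeras are therefore an unlikely source of confusion.

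The genes also differ in evolutionary rate, with Cap usually changing faster, so sharing a genome does not make their distances equivalent. Rate alone could lower A–B identity across Cap, but would not make B specifically resemble C. Erasing that resemblance would require near saturation, which amino acid alignments make less likely. Branching order can be compared even though branch lengths will differ.

The A–B alignment should thus show about 70% identity across Rep, dropping sharply near the boundaries of the acquired Cap region, where nucleotides may barely align. B–C should show the reverse, with Cap similar but clearly diverged, and A–C should be distant throughout. Whole-genome identities will average over this mosaic. Each lineage should form its own well-supported cluster across donors and platforms, with B beside A in the Rep tree and beside C in the Cap tree. Reference sequences and outgroups are needed to display this switch, because three clusters alone have only one unrooted arrangement.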